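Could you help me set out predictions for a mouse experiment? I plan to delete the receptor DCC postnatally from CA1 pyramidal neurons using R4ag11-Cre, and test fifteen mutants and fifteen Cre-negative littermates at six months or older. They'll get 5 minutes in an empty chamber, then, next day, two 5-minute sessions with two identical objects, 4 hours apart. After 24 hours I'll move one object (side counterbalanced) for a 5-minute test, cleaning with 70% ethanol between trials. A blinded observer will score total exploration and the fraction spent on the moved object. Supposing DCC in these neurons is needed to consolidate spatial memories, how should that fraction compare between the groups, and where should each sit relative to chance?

Controls should spend more than half of their object exploration time on the moved object, roughly 0.60–0.70, while mutants should score lower, near the chance value of 0.50. Mice favour a displaced object only if they remember the earlier arrangement, so without a consolidated memory both objects should be about equally interesting. A partial deficit would put mutants between chance and controls.

That prediction could fail if the mutants barely explored, since they might never learn the layout and their fractions would be noisy. However, the fraction already allows for moderate differences in activity, and your total exploration scores will reveal any large one. Nothing here suggests such a problem. Two spaced training sessions should also be enough for controls to remember at 24 hours, while counterbalancing and cleaning make side preferences and odour cues unlikely explanations for a genotype difference.

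Compare the groups directly and test each against 0.50. Fifteen per group gives reasonable power for a large deficit, such as a difference of 0.15 with a standard deviation of roughly 0.12. The result would show impaired 24-hour spatial memory, as your hypothesis predicts, though assigning it specifically to consolidation would also require intact performance at a short delay.

The straightforward prediction holds: controls should be clearly above chance, and mutants below controls and at or near chance, with similar total exploration.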